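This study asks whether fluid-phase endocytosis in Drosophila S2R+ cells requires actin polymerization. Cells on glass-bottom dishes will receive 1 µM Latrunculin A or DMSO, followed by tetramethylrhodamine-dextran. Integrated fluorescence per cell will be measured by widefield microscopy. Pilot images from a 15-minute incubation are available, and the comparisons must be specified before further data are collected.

The primary outcome will be the treated-to-control fluorescence ratio after an individually timed 1-minute pulse of 2 mg/mL dextran. The pilot cannot establish entry rates, because these cells can release around 40% of their label within 5 minutes. Latrunculin A inhibits that release too, so longer incubations can conceal an entry defect exceeding one half.

Secondary outcomes will be the ratios at 3, 5 and 10 minutes, with total drug exposure fixed at 30 minutes.

Efflux will be measured independently. Untreated cells will be loaded for 2 hours, washed, and chased in dextran-free drug or vehicle, with sampling every minute for 5 minutes. The initial fractional loss per minute will estimate the rate constant k.

Because support for this timing is limited, we will confirm roughly linear early control uptake and shorten the primary pulse if it exceeds 0.2/k.

An early deficit that fades, accompanied by slower efflux, will be interpreted as inhibition of both entry and exit. Equal signals at long pulses alone will be reported as unchanged net accumulation.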